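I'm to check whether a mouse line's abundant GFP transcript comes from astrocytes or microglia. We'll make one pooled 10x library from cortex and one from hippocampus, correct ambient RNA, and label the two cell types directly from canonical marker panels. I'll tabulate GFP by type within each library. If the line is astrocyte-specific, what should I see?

Stray GFP RNA in microglial droplets is the natural concern, but ambient correction is already planned. I also notice that each region gets a single preparation, whose peculiarities could pass for biology. Cmss1 and Cdk8 can rise library-wide and produce spurious subclusters, so for subclustering I'd exclude them with Gm42418 and Malat1.

To mislead me, however, those genes would have to influence my cell labels or my comparison. My labels come from fixed markers, and I'm comparing GFP inside each library. They could be severalfold higher in either one without changing the answer.

I expect plentiful GFP in astrocytes and little or none in microglia. I'll make the table as planned.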